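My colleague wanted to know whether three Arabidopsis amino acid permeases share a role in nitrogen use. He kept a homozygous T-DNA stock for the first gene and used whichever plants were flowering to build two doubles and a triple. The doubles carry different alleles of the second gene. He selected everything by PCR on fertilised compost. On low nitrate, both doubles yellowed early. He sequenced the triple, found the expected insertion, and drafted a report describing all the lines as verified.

The lines descend from different plants of the shared stock, and only one line was sequenced. Those parents need not have had the same DNA beside the insertion. Genotyping confirms that the T-DNA is present and the intact allele is gone, which can be equally true with a large duplication next door. Tight linkage is no defence if the stock was already mixed, and rich compost may conceal any effect.

Agreement between the doubles does not settle the matter either. They vary the second gene's allele, so both could carry one rearrangement at the first gene.

I would ask for the following work, above all the second item.

1. Identify each line's founding plant and retrieve the seed generation tested on low nitrate.
2. Obtain long reads for the single, both doubles and the triple, and assemble the shared locus separately in each.
3. Divide windowed depth by the genome-wide median across several hundred kilobases on either side. Expect about 1 normally, 1.5 for a heterozygous duplication and 2 for a homozygous one. Include the triple, since normal flanks cannot exclude a duplication longer than the reads. Resolve breakpoints and orientation from split reads.
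4. Screen individuals from every line and the stock for any variant by breakpoint PCR. The chance of detecting a type at frequency p among n random plants is 1 − (1 − p)^n, so 29 plants give about 95% for a frequency of one in ten.
5. Grow the stock on low nitrate and look for separate classes of yellowing.
6. Remake the double with an independent allele of the first gene, and test whether yellowing cosegregates with any variant.

The evidence for such differences comes from one locus, so his lines may prove identical. Until they are examined, he should call the unsequenced ones homozygous for the insertion, with flanking structure undetermined.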